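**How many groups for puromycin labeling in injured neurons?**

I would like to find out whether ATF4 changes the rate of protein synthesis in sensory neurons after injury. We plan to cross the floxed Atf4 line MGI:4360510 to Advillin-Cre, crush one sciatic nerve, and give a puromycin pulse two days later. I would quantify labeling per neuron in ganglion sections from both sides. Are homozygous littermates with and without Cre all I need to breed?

**Best answer:** Comparing floxed littermates with and without Cre is standard, but it assumes that the uncut allele works. There is a colony of this line in which homozygotes make no detectable ATF4 in injured ganglia even without Cre. Your groups could incorporate equal amounts of puromycin simply because both lack ATF4, and you would wrongly dismiss its role in translation.

Treat your homozygotes as deficient until a blot shows otherwise. Intercross heterozygotes and take about three Cre-negative homozygotes and three wild-type littermates. Collect crushed-side and uninjured ganglia at 24 hours, and probe for ATF4 and p-c-Jun. The injury is essential, since resting ganglia may show little ATF4 in either genotype. You can interpret the blot once p-c-Jun rises in both groups and the injured wild types have a clear ATF4 band.

Matching bands, followed by confirmed loss with Cre, would clear your original design. A faint or missing band means keeping wild-type controls and moving to knockdown or a validated allele. Set up the heterozygote cross now, and hold the Advillin-Cre cross until you have that blot.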